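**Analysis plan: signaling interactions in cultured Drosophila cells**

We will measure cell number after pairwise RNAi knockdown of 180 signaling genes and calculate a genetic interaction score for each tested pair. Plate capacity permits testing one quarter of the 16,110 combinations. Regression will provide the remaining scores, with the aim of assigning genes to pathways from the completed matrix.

The provisional design pairs 24 randomly selected reference genes with every gene. Under simulated loss of half or more of budding yeast scores, such panels outperform randomly scattered measurements. Agreement between laboratories is incomplete, and applicability to fly cells remains to be shown.

We will therefore mask 75% of a comparable dense map in two ways, retaining either all pairs involving a random panel of about 13% of genes or equally many scattered pairs. Across 30 draws, we will impute both versions and correlate predictions with masked scores. Available protein interaction and coexpression features will be included, with masked pairs excluded from them.

Why would a panel do better? The cause has not been determined. It may be that matching similar genes requires shared measured partners, which dwindle with the square of coverage under scattering but are guaranteed by a panel. Alternatively, the algorithm's handling of sparse profiles may be responsible. Our check is valid in either case.

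We will adopt the panel if it is consistently superior, scattering if the panel is inferior, and the less expensive design if they are indistinguishable.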